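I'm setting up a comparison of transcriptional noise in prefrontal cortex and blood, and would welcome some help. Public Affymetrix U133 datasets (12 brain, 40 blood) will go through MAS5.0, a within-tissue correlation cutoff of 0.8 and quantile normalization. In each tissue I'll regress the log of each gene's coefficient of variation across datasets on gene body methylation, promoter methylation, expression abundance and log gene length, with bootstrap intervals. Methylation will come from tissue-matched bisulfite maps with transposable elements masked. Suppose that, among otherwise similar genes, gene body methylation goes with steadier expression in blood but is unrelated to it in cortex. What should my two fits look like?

Array variation reflects measurement error and differences between samples as well as transcriptional noise. Dim MAS5.0 signals are especially variable, so methylation could appear stabilizing merely by tracking abundance. Without a real association, however, adjusting for abundance should leave a slope near zero. Residual curvature could preserve a little bias, which a plot against abundance would reveal.

A real cortical association could also be hidden, because bisulfite counts hydroxymethylcytosine, which is plentiful in brain, as methylation. That matters when interpreting a null mechanistically, but it is unlikely to create a substantial slope where none exists. Likewise, using only 12 datasets gives each CV a sampling error of roughly 20%, against roughly 11% with 40. Across thousands of genes, this mainly widens the interval a little.

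The blood fit should therefore show a negative gene body methylation coefficient, with a bootstrap interval below zero. The cortex coefficient should lie near zero, with an interval that probably spans it. Abundance will probably have a strong negative coefficient in both, while the supposition does not fix the promoter or length terms. The tissue contrast is best reported by bootstrapping the difference between the two methylation slopes, which should be negative for blood minus cortex.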